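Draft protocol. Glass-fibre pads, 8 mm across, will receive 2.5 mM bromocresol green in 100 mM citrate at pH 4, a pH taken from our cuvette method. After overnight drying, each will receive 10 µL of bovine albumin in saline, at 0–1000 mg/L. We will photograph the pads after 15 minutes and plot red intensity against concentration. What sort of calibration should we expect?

Comments. The draft assumes that a liquid method's conditions still apply after drying onto a solid. That is uncertain, because the pH within a wetted pad can differ from that of the liquid used to prepare it. Neither solution pKa nor a generous helping of buffer guarantees a good response.

On cellulose filter paper, this dye is two to three times as sensitive at pH 5 as at pH 4 when weakly buffered, and 100 mM citrate makes its response non-linear. These are empirical findings from limited evidence, with no established explanation, and glass fibre may differ. I would suspect a shallow or curved calibration, which could lead you to abandon usable pads. The following should settle it.

1. Prepare pads with 2.5 mM dye in 10 mM citrate at pH 4, 5 and 6, treating pH 5 as the leading candidate.
2. Calibrate all three in triplicate in one session, with filter paper alongside.
3. Compare slope, linear range and detection limit (3.3 times the intercept's standard deviation, divided by the slope magnitude). A greenish blank is no reason for rejection.
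4. At the best pH, compare 10, 50 and 100 mM citrate, and recheck pH if you change strength substantially.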